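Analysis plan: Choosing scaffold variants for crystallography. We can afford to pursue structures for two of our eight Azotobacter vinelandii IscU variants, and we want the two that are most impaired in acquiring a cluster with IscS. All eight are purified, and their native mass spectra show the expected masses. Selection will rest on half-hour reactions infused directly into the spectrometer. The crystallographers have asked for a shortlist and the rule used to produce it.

The shortlist depends first on the reaction medium. Ammonium acetate, the routine spray buffer, inhibits IscS-driven assembly. If every variant is waiting for sulfur, impaired and healthy scaffolds could look alike, and we could crystallize the wrong pair. Selection will therefore use only reactions in anaerobic 200 mM ammonium formate, pH 8.0.

Formate carries a smaller penalty of its own, which we will measure before ranking anything by mass spectrometry. Wild type and each variant, equally depleted of zinc, will be monitored at 456 nm in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0. At matched concentrations, retained activity equals the initial slope in formate divided by that in Tris.

We will then plot cluster-bound IscU over total IscU signal against time, check each curve against its optical counterpart, and express initial rates relative to wild type in formate. The two slowest variants will advance if both optical rankings agree. Any candidate whose position depends on the buffer will be held for further assays, because its defect may be peculiar to that medium.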